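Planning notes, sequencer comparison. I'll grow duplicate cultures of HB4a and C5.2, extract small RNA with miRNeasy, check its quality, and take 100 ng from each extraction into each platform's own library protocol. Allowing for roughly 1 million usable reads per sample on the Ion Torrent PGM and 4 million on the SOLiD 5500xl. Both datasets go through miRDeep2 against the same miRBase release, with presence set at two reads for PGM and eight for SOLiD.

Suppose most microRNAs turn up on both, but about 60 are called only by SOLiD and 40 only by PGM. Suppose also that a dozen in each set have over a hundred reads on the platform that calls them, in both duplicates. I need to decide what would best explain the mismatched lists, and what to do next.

Let's follow one microRNA. It leaves the same extraction tube for both platforms, so whatever happened during culture and harvest is shared. After the split, it must be ligated to adapters, copied, size-selected, amplified, read and recognised by the software. Its ends and folding affect how well it is captured, and differences between protocols can repeatedly favour it in one library and lose it in the other.

Could it simply go unsampled in the smaller PGM run? Our thresholds both equal two reads per million, so species near that level will flicker between lists, which could explain much of the low-count mismatch. But a hundred SOLiD reads predicts about 25 PGM reads, and the Poisson chance of seeing fewer than two is below one in a billion. Real libraries are noisier than that, but we have the same result in both duplicates. In the other direction, a hundred PGM reads predicts about 400 on SOLiD, where we see fewer than eight. Depth cannot explain either dozen.

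Our molecule might also be sequenced and then discarded. PGM makes insertion and deletion errors in homopolymers, which miRDeep2's ungapped mapping handles poorly, while SOLiD colour-space reads need appropriate trimming and conversion. Using the same software does not equalise those losses, and they could be large for individual sequences.

So our best explanation is sampling noise near the cutoff plus real, sequence-specific workflow bias for the two dozen strong discrepancies, with library preparation the leading suspect. We should downsample SOLiD to one million reads and apply one threshold, then search the raw reads for those two dozen, allowing for indels, colour space and related family members. If they are there, we fix the analysis. If they are absent, we confirm them by RT-qPCR in the original extracts and run an equimolar synthetic pool through both workflows. Deeper PGM sequencing alone will not reconcile the lists.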